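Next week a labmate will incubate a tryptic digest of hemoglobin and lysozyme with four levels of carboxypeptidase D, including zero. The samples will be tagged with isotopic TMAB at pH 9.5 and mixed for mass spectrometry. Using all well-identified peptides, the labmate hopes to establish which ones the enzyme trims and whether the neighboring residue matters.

Most people would start by calling every diminished peak a substrate. In practice, though, TMAB channels for peptides with Cys, Tyr or His scatter without following dose, so some calls could be false. Omitting them is a reasonable working approach, though it has not been shown to do better than retaining them. My recommendation is to omit every such sequence, including its unmodified peaks, and apply 1 − (treated / control) only to the remaining intensities. The neighboring-residue summary should list Cys, Tyr and His as untested, without suggesting that the enzyme dislikes them.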